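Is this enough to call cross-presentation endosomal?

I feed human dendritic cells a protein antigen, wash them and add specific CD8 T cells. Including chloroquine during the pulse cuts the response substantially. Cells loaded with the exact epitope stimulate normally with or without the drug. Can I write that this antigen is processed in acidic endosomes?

Not yet. Chloroquine can reduce surface MHC-I while your epitope control looks fine, probably because excess peptide saturates the T cells. Evidence is limited, so check your cells. Stain the restricting allele under your exact assay conditions and divide background-subtracted fluorescence with drug by that with vehicle, donor by donor. If it drops, report drug sensitivity with the cause unresolved. Assign the route using proteasome and cathepsin S inhibitors that preserve MHC-I and viability. Do so separately with and without LPS given alongside antigen, since TLR4 signaling can make presentation proteasome-dependent.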